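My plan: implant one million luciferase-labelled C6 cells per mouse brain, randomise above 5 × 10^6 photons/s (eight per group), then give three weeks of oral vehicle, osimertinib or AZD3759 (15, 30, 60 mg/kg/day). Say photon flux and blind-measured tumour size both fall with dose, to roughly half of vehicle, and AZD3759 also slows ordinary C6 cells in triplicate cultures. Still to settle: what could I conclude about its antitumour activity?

Let's start with the cells we are implanting. Introducing luciferase and selecting a line could change its growth or cell cycle. However, every arm receives the same line, so a shifted baseline cannot create a dose-dependent difference from vehicle. To mislead us, labelling would have to create drug sensitivity that the parent cells lack. That is unlikely to begin with, and AZD3759 also slows ordinary C6 cells, so we can set it aside.

Next we ask whether less light means less tumour. Flux depends on luciferin delivery, oxygen and ATP, any of which a drug might alter. But if dimming explained the halving, the tumours would be the same size as controls. Our blinded size measurement falls by about as much as the flux, leaving little for an imaging artefact to explain.

We should also consider the host, because C6 is a rat line and immunocompetent mice can mount a response against it. Immunodeficient hosts largely remove that concern. In either case, we randomise established tumours and compare with concurrent vehicle controls, so background rejection would mainly add scatter and is a poor explanation for an orderly dose response backed by activity in culture.

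We can therefore conclude that oral AZD3759 has dose-dependent antitumour activity against intracranial C6 tumours, roughly halving burden relative to vehicle over three weeks at the most effective dose. The culture result supports a direct action on the tumour cells as at least part of that effect. We should describe this as growth inhibition, since tumours half the size of controls may still be growing. Claims of EGFR dependence, longer survival or superiority over osimertinib would each need their own evidence.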